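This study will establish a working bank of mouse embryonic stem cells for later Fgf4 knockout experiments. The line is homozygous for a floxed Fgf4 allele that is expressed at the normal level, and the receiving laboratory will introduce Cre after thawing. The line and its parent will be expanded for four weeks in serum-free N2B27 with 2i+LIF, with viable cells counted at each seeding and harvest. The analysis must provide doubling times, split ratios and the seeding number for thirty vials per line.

Severe slowing during long-term culture in this medium has been seen in cells that lack Fgf4, despite the MEK inhibitor. That limited observation is the reason for keeping null lines in 2i+LIF with 10% fetal bovine serum until at least a day before experiments. The cells in this study will not encounter Cre during expansion and still express Fgf4 normally. Both lines will therefore follow the standard serum-free routine.

1. Both lines will receive N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. They will start on the same coating, at the usual parental density and on the usual passage schedule.

2. Fold expansion, F, will be calculated for each passage as viable cells recovered divided by viable cells plated. The first passage after thawing will be recorded but excluded from rate estimates, because it partly reflects recovery.

3. Doubling time will be calculated as t × ln(2)/ln(F), where t is the time between plating and harvest. Each passage adds ln(F)/ln(2) population doublings, and the running total will be plotted against days in culture as routine quality control.

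4. The established parental split ratio will be used for both lines, provided that it is no thinner than 1:F. Any unexpected change in growth will prompt the ordinary checks of medium, plating density and mycoplasma status.

5. At one million cells per vial, each bank requires thirty million cells. The target, N, will be thirty-six million to cover testing and handling losses. Two passages before freezing, at least N/F^2 cells will be seeded, using the geometric mean of that line's three latest values of F.

6. Cells will be frozen while actively growing. One vial per line will be thawed to confirm recovery and genotype, and the report will list passage number, doubling time and recommended split ratio.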